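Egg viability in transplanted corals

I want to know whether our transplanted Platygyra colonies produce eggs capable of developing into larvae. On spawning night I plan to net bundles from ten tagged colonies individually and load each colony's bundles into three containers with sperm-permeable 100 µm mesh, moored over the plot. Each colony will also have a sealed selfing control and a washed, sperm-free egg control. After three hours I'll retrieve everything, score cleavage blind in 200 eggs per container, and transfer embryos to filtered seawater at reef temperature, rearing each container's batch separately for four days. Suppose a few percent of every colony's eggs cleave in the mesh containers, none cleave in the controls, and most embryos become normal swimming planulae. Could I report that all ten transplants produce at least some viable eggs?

Your claim depends on the larvae in each container having come from that colony's eggs, so I would first ask whether foreign eggs or embryos could get in. Platygyra eggs are roughly 300 to 400 µm across, so intact 100 µm mesh should keep yours in and similar ones out. Smaller plankton could enter, but would hardly pass for cleaving coral eggs and then become planulae. Netting colonies individually establishes the mother, and an occasional stray egg would not plausibly explain a few percent cleavage across all ten.

Self-fertilisation is the next possibility, because the bundles contain both eggs and sperm. The sealed controls argue against it, although conditions in a sealed vessel differ from those behind mesh. Even if some selfing occurred, an egg that becomes a normal larva was viable, whoever supplied the sperm. Unfertilised eggs can also fragment in ways that resemble cleavage, but your sperm-free controls show none, and mere fragmentation would not yield swimming planulae four days later.

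The low cleavage rate could reflect dilute sperm, few compatible neighbours, late fertilisation or poor egg quality, and this design cannot separate them. That would matter if you were estimating the proportion of viable eggs or ranking colonies. However, sperm limitation can only hide viable eggs, so it does not threaten a claim that some exist. As a rough illustration, three percent of 600 scored eggs is eighteen embryos per colony.

A few successful colonies could mask failures in a pooled culture, but you rear each container separately, so you will see directly whether every colony yields planulae. Settlement and later survival lie beyond the question you are asking.

I would go ahead as planned. With normal planulae from each colony, the risk of a false conclusion is low, and I would be confident reporting that all ten transplants produced at least some eggs capable of developing into swimming larvae on that spawning night.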